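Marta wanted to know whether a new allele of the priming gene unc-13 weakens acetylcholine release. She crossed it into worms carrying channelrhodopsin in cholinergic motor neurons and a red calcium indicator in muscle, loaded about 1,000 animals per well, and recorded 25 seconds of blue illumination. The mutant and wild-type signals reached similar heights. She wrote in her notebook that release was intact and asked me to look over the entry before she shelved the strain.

These signals arise in muscle, which probably becomes more excitable when release is chronically weak. Even a severe priming defect can therefore give a normal peak, so Marta's conclusion does not follow. Her recording ended just when the informative decline was beginning. She should repeat it with about 120 seconds of continuous light, subtract the baseline and blue-light offset, and divide each trace by its own peak. She can then compare late averages, trying 90–120 seconds first, across at least three independent replicates. Earlier fading than wild type would support a transmission defect.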